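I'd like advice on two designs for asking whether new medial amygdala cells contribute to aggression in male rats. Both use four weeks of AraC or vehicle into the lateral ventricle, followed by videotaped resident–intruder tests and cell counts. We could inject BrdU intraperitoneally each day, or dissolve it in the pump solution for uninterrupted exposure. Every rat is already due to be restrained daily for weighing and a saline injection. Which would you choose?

Most people would worry about injection stress affecting aggression, but your rats face a daily needle under either design, and BrdU can replace the saline.

What matters more is the gap between where the drugs enter and where they must act. A substance seeping outward from a cavity is subject to removal all along its path. Continuous delivery can therefore maintain a high concentration at the wall and very little deeper in.

Your target is one of those deeper places. Limited observations in rats indicate that ventricular BrdU and AraC work mainly on progenitors near the ventricles, and neither label nor deplete new medial amygdala cells, probably because of clearance. With the shared pump, even controls could have almost nothing to count, and unchanged fighting might be misread as showing that new cells play no role.

Choose the injections, since blood supplies the amygdala directly. Give both groups BrdU once daily for the whole infusion, using the lowest dose that counts reliably without slowing growth; 50–200 mg/kg is the conventional range.

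That repairs the labeling, but the AraC effect may still be near zero. Run a small AraC-versus-vehicle comparison first, counting the amygdala and, as a positive control, the anteroventral periventricular nucleus. If both fall, proceed. If neither does, examine delivery and dose. If only the control falls, change the target or validate local AraC infusion before staging any encounters.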